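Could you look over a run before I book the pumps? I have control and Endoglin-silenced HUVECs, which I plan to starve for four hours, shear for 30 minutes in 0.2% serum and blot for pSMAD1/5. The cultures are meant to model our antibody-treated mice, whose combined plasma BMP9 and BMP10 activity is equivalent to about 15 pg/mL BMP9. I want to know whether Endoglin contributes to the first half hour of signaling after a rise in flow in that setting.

Your design suits the question. Low serum misleads when it stands in for normal blood, where BMP9 far exceeds the roughly 50 pg/mL that half-activates ALK1. Scarcity can then make a ligand-capturing co-receptor seem more necessary than it is. Your mice, however, sit near 15 pg/mL. Serum containing 0.5–15 ng/mL BMP9 supplies 1–30 pg/mL when diluted to 0.2%, which brackets your target. Your question is also about the immediate response, so 30 minutes is the right harvest.

Grow both groups to confluence and confirm the silencing. Withdraw serum and growth supplement for four hours, then apply 1 or 30 dyn/cm² for 30 minutes in 0.2% serum, with static slides in the same medium. Lyse promptly, normalize pSMAD1/5 to total SMAD1, and compare silenced with control cells at each shear across independent repeats.

Controls should respond more strongly to the higher shear. If silencing blunts the induction, read it directly as evidence that Endoglin supports the acute response in cultured endothelium at these ligand levels. Go ahead and book the pumps.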